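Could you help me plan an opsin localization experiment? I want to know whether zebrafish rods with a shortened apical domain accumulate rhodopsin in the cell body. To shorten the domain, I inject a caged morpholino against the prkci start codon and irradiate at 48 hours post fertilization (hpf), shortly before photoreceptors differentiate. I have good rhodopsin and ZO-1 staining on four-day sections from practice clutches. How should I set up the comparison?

Move your irradiation to about 30 hpf before collecting any rhodopsin data. Your comparison needs rods that lacked the protein while building their apical domains, starting around 52 hpf. The morpholino only stops new synthesis, and release, binding and loss of existing protein can together take nearly a day. With light at 48 or even 42 hpf, you would probably compare two sets of nearly normal rods.

The exact lag is poorly established, so try 24, 30, 36 and 42 hpf first. Include a 5 hpf exposure, which should reproduce the conventional knockdown, and keep injected, unirradiated siblings until fixation to detect leakage. Stain for the protein at 52 hpf. Adopt the latest time that clearly shortens the apical domain while leaving the retina layered.

Then compare the share of rhodopsin signal in the cell body between irradiated larvae and their dark siblings, treating each larva as a replicate. Report apical size and rod counts too, since this schedule can cost half or more of the rods.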